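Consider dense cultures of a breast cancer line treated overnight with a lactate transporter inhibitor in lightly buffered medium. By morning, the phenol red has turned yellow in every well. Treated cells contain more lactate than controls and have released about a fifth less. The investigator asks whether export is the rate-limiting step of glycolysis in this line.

The yellow medium signals acidity, which, like the drug, can lower intracellular pH enough to mimic restricted export. Repeat with strong buffering, tracking intracellular pH, and plot sustained output against permeability (efflux on lactate washout divided by [H⁺]in[lactate]in). A proportional fall at stable intracellular pH supports export limitation.

Retained lactate proves little, since it can largely restore efflux, as in pancreatic cancer lines. Evidence elsewhere is mixed: breast cancer and osteosarcoma output may stay suppressed, and lactate inhibits glycolysis in mouse T cells. Test each line yourself.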